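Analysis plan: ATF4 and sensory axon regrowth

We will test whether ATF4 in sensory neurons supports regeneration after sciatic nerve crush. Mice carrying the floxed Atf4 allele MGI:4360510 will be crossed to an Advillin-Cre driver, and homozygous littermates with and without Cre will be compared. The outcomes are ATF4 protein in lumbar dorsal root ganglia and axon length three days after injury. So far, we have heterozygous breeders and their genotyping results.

The allele number matters here. MGI:4360510 has been found to behave as a null without Cre, because its loxP cassette disrupts the splice donor after exon 1. Both planned groups could therefore lack ATF4 and regenerate alike, however important the protein is. The evidence rests on one colony and on protein from one tissue, but we will presume our stock null until it passes these checks.

1. We will ask the supplier how Cre-negative homozygotes compare with wild types, and read later users' methods. We will request DNA and tissue before importing any replacement line.

2. We will sequence across each insertion and align the reads with wild-type Atf4, inspecting splice sites of noncoding exons too. Cassette removal will not be assumed to repair a junction.

3. We will intercross heterozygotes without Cre, test the homozygote fraction at weaning against 25%, and record survival, weight and eye size.

4. For the decisive test, we will blot ganglia from injured wild-type and homozygous littermates. Uninjured tissue has too little ATF4 to distinguish them reliably. After background subtraction and loading normalization, R equals the mean injured homozygote signal divided by the mean injured wild-type signal. Any shortfall will be judged against variation among wild types.

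5. We will confirm the injury response with an ATF4-independent marker, such as phosphorylated c-Jun, measure ATF4 targets, and examine exon 1 splicing by RT-PCR. If injured wild types show no ATF4, we will troubleshoot before interpreting R.

Cre cohorts will wait for these results. If R is near one and phenotypes are normal, the original design stands, provided Cre removes the protein. An intermediate R indicates a hypomorph and adds wild-type controls to every analysis. If R is near zero, we will switch to a validated allele or neuron-targeted knockdown. The present line would then serve only as a whole-body knockout, bred from heterozygotes and compared with wild-type littermates.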